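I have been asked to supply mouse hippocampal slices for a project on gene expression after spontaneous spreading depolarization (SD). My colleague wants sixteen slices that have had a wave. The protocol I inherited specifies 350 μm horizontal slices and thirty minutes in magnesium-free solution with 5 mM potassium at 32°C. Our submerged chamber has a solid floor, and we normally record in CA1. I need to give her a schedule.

The chamber is my biggest problem. It would be easy to assume that such an excitable preparation will give SD anywhere, but with flow over the top only, I should expect it in about a fifth of mouse slices. With flow on both faces, I can expect about four fifths. That means 16/0.2 = 80 slices against 16/0.8 = 20. I will fit a two-sided insert and run it at 5–7 mL/min. It probably helps through oxygenation, although that is unproven.

Could I fill gaps with spare young rats? No, because submerged rat slices mostly give seizure-like events and hardly any SD, even with that insert. I would need a true interface chamber or a focal potassium trigger, and she wants spontaneous waves.

I also need to move the electrode to CA3, where SD tends to begin, since CA1 sees only about half of the waves. Thirty minutes is too short when first events arrive at around 35, so I will allow sixty.

Bursting alone cannot tell me which tube a slice belongs in. I will record DC potential and film light transmission. For SD, I am looking for roughly −3 mV and a front of 13–18% brightening advancing at 3–4 mm/min. A seizure-like event should show bursts above 1 Hz for about 40 seconds, roughly −0.7 mV, and 2–4% brightening nearly everywhere at once. My own distributions will set the final thresholds. I will log both for each sample, because slices with SD tend to have about half as many seizure-like events, which could also affect expression.

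If I get no waves, I will test the rig with untreated wild-type mouse slices. Zero in n slices only puts the 95% upper limit near 3/n, or higher with clustering by mouse.

I will provisionally schedule 25 slices. These rates come from one laboratory, so I will confirm the yield in our strain before promising a date.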